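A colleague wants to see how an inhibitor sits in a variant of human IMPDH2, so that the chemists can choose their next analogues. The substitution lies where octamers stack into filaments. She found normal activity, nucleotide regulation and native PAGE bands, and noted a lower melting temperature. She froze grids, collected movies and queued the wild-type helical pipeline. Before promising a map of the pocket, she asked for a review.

An enzyme whose free units are active can pass gel, activity and regulation tests yet form almost no filaments on grids. Her better clues are the altered contact and the reduced stability. Tracing could miss most of the particles that the pocket map needs. She should first blob-pick at octamer size, use a box 1.5–2 times the octamer's longest axis, and classify without helical symmetry. The evidence for this precaution is preliminary and comes from another enzyme, so she should inspect the inhibitor-containing micrographs and add tracing if filaments appear.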